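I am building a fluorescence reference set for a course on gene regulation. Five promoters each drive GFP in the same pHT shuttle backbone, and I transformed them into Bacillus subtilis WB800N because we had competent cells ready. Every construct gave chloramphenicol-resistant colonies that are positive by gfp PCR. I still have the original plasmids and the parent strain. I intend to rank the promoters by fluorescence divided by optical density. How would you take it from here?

First make sure that each reporter is on a free plasmid, or your ranking may reflect gene dosage as well as promoter strength.

Although its usual genotype omits it, WB800N carries a pBR322-derived plasmid at ispA. This includes bla, the ColE1 origin, much of tetA, and cat interrupted by neo. Competent cells take up linear single strands and generally need rare multimers to rebuild a circle. Recombination with that resident DNA offers another way to become resistant. An integrated reporter still passes gfp PCR, while bla or ColE1 primers should amplify even from the parent.

My first choice would be to retransform into a host without vector remnants, such as KO7. If you must keep WB800N, follow this plan.

1. Restreak several colonies per promoter, and include the parent in every test.
2. Amplify across a vector-insert junction to eliminate clones that gained only the marker.
3. Patch onto neomycin. Sensitivity suggests that vector cat replaced the interrupted copy, but resistant clones may still be integrants.
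4. Incubate cells with 1 mg/mL lysozyme at 37 °C for 30 minutes, and miniprep them.
5. Compare uncut and digested DNA with the matching original plasmid on a gel. This is the deciding test. Require free plasmid and the full fragment pattern, with neither in the parent lanes.
6. If there is too little DNA to see, transform it into E. coli and digest several recovered plasmids. Give this less weight, since rare excised circles also transform.
7. Freeze only clones that pass, and recheck them after the fluorescence cultures or if their signal drops.

An integrated copy can accompany free plasmid. If your reference set must exclude that, test chromosome-vector junctions or assemble the genome de novo, as reference mapping alone misses foreign DNA.

These checks follow from the mechanism, and the frequency of integration has not been measured. A dim clone may simply have a weak promoter, so let the gel decide which clones you compare.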